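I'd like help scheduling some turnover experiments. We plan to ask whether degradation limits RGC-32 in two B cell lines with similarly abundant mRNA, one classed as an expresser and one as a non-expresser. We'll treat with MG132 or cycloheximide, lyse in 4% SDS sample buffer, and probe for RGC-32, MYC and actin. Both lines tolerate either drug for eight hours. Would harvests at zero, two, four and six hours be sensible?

Drug toxicity usually limits such a schedule, but six hours is within what your cells tolerate.

I'm more concerned that you are following change in a signal that may start beneath the detection limit. If sample preparation loses some of the target, real rises and falls can happen entirely out of view, however often you sample. Your non-expresser could accumulate RGC-32 under MG132 and stay blank, while MYC responds beautifully. You would wrongly rule out the proteasome, and the chase would tell you nothing.

Lysis in 4% SDS is not enough to exclude this. B cells scored negative for RGC-32 can give a weak band when the buffer also contains 300 mM NaCl, and expressers give a stronger one, although why remains untested.

Put an extraction comparison first on the calendar. Lyse equal untreated pellets of each line with and without 300 mM NaCl, at about 50 µL per million cells, with matched sonication and heating, and blot them together. If the gain repeats, confirm the band by knockdown. Then, if protein is still low for the amount of mRNA, run your four time points with salt in every lysate.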